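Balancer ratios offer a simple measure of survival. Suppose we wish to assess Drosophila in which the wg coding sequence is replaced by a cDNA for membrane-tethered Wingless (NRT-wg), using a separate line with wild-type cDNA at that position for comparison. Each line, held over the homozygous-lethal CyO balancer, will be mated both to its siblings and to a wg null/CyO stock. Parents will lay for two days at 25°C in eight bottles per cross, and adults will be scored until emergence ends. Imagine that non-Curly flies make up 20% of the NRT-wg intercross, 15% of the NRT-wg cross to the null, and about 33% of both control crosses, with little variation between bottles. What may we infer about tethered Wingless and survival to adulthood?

Because CyO homozygotes die, full viability gives one non-Curly fly for every two Curly flies, as both controls show. Relative survival is therefore twice the non-Curly to Curly ratio. This gives 2 × 20/80, or 50%, for NRT-wg homozygotes and 2 × 15/85, or about 35%, for NRT-wg over the null.

If that conclusion proved wrong despite perfect controls, the first suspect would be a harmful recessive mutation elsewhere on the NRT-wg chromosome, which the separate control line cannot reveal. Such a mutation would become homozygous in the intercross, but should be complemented by the null chromosome, restoring about 33%. The deficit instead persists. Both stocks would have to share the mutation while the control lacked it, which is much less likely than an effect at wg.

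The Curly reference class could also mislead if one copy of NRT-wg were harmful. That would make the true deficit larger, however, and NRT-wg/CyO survival would have to fall by roughly 45% to explain the difference between the two crosses. This is unlikely with native expression and a wild-type allele present.

Finally, slow or weak mutants might go uncounted. Scoring until emergence ends covers delay, provided counts finish before a second generation appears. Some adults may stick in the food, but half or more would have to vanish between collections to account for the whole deficit.

Tethered Wingless can thus support development to adulthood as the only Wingless source, but does so less well than the wild-type protein. Survival relative to balanced siblings is about half with two copies and about a third with one, consistent with a dose-sensitive partial loss of function. The cDNA replacement itself carries no detectable cost. The counts do not establish when the missing flies die, or whether tethering harms them through shorter range or altered signalling strength.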